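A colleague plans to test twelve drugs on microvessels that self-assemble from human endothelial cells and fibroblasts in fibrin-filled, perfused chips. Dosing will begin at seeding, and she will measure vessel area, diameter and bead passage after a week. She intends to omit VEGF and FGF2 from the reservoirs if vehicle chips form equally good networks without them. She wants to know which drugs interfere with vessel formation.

Equally good vehicle chips would not justify that omission. Fibrin-embedded spheroids from at least one human stem cell line also manage without these factors, yet DAPT only thins and shortens their vessels in basal medium and prevents them in supplemented medium. Chips may or may not behave likewise.

She should run each drug with and without the factors, against vehicle chips that form networks in the same medium, and score sheets and rounded cells too. Approve both arms, dropping one only if clear drug effects all match across two independent runs.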